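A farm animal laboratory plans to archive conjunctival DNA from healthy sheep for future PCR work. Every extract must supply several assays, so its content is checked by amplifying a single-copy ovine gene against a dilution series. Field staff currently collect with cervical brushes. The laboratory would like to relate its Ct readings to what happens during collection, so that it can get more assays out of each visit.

Let an animal's conjunctiva offer A gene copies. A device contacts a fraction c, detaches a fraction d of those, holds a fraction h and releases a fraction r. Recovery is A × c × d × h × r, or A × P for short.

Choosing by abrasiveness attends to d alone. A small, soft flocked swab can have the larger P, plausibly through the other three terms. On healthy feline conjunctiva its advantage over a cervical brush is around fivefold, even with the animal anaesthetised. That makes it the first candidate for sheep, although the margin there must be measured.

Each cycle multiplies template by 1 + E, with E taken from the dilution series. Thus Ct = K − log(A × P)/log(1 + E), where K is constant for a fixed workflow.

Because A varies between animals, raw Ct values blur the device effect. Use both devices in each uninfected sheep, assigning eyes randomly, and exclude inflamed eyes, which inflate A. Subtraction then cancels A on average:

ΔCt = brush Ct − swab Ct = log(P for swab/P for brush)/log(1 + E).

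The yield ratio is therefore (1 + E)^(mean ΔCt). Check the differences for normality, apply a paired t-test, and adopt the swab if the result favours it.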